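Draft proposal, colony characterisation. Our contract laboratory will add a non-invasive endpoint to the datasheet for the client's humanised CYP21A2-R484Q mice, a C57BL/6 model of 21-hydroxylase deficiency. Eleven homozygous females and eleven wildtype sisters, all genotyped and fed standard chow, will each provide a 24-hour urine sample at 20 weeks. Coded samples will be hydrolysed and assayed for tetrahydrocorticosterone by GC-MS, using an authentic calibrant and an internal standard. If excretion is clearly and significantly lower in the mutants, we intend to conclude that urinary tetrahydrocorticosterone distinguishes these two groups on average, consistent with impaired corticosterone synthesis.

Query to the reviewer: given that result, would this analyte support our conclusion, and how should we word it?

The first consideration is whether the analyte lies downstream of the defect in this species. Mouse adrenals essentially lack 17-hydroxylase, so their principal glucocorticoid is corticosterone. Its synthesis requires 21-hydroxylation of progesterone, and tetrahydrocorticosterone is one of its reduced metabolites. Lower excretion is therefore the expected direction of change.

Mice also metabolise corticosterone by other routes and excrete much of it in faeces, so one urinary metabolite cannot quantify total production. The proposal makes no such claim. Likewise, increased ACTH drive might restore output enough to conceal the defect, but that would threaten the chance of finding a difference, and a clear difference is stipulated here.

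Analytical error could arise if accumulated precursor metabolites were mistaken for the analyte. Chromatographic separation, mass detection and an authentic calibrant make this unlikely, and such interference would tend to raise the mutant values. The internal standard addresses recovery, while coding guards against biased handling. Salt wasting could dilute the mutants' urine, but the amount excreted over 24 hours accounts for volume and spans the daily rhythm. Collection stress might widen the gap by stimulating wildtype adrenals more effectively, which would itself reflect limited synthetic capacity in the mutants.

Sex, age, diet and family background are matched, leaving genotype as the reasonable explanation. Altered downstream metabolism is not formally excluded, but the words "consistent with" allow for it. Eleven animals per group can establish a clear average difference, and classification of individuals is not being claimed.

Given that result, the analyte supports the intended conclusion with high confidence. The datasheet should read: "At 20 weeks, mean 24-hour urinary tetrahydrocorticosterone excretion was significantly lower in homozygous CYP21A2-R484Q females than in wildtype sisters (n = 11 per group), consistent with impaired corticosterone synthesis."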